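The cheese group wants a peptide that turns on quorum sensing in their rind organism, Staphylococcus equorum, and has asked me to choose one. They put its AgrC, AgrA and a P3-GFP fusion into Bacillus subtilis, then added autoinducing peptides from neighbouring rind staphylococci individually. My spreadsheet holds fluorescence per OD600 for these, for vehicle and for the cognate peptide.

The brightest well could hold an inhibitor of S. equorum. In Bacillus, the natively inhibitory AIP-III pushes S. aureus AgrC-I to roughly 70% of full response, and basal AgrA can compress the range to about twofold. I don't know whether our receptor behaves similarly, so I will check the cognate-to-vehicle ratio, then test every candidate mixed with cognate peptide. Anything that brightens cells alone but dims the mixture is a partial agonist here and possibly a native inhibitor. I will choose only after measuring direction and strength in an S. equorum reporter.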